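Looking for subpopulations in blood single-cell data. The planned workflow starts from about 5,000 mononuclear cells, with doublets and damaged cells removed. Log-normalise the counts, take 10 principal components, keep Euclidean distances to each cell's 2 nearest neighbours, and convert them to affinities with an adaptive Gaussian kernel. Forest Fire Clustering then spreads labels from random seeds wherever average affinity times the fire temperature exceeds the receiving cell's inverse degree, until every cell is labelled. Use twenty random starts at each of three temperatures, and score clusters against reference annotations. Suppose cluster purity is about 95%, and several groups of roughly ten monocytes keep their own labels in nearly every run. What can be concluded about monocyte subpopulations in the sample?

What would let ten monocytes keep their own label? Fire travels only along graph edges, and each cell here chooses just two neighbours. With a few dozen neighbours, I would worry little about the discarded distances, since a population stays well connected. With two, even a uniform population can form tiny islands and clumps attached by one or two weak edges. Groups of ten are a plausible size for such sampling accidents.

Does their persistence reassure me? Every run uses the same graph. No temperature carries a label across a missing edge, and weak bridges can fail repeatedly, so artefacts would be stable too. Nor does 95% purity help, because splitting one cell type into many fragments leaves each fragment pure.

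I can conclude that the clusters mostly respect the reference cell types, but these groups neither establish nor exclude monocyte subpopulations. Graph fragmentation is the likeliest explanation. I would check whether they are disconnected or barely connected components, then rebuild with roughly 15, 30 and 50 neighbours, expecting most to merge into larger monocyte clusters. Since a real group of ten could also merge, I would look for coherent marker expression, unrelated to sequencing depth and recurring in another sample, before naming any subtype.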